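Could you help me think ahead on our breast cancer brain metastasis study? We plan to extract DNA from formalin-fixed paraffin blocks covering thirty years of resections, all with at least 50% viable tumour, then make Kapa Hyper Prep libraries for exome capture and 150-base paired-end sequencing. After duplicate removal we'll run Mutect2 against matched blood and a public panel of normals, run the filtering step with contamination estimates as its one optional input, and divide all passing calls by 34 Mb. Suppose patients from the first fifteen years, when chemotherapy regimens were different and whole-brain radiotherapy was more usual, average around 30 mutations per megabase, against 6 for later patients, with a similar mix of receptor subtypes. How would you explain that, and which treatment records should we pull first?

Your treatment eras are also block-age groups. Cytosine deamination accumulates in fixed tissue, and older blocks may have seen unbuffered formalin, producing false, mostly low-frequency C>T/G>A calls. Matched blood and a public normal panel won't remove this sample-specific damage, nor will deduplication. With contamination as its only optional input, FilterMutectCalls lacks the read-orientation model designed to catch it.

The excess is 24 mutations per megabase, or about 800 calls per exome, which old blocks can readily generate. Treatment is a much less plausible source of that many. Radiotherapy adds relatively few mutations, notably deletions and rearrangements, and breast cancer chemotherapy rarely adds anything approaching this burden.

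I'd read the gap as mostly fixation and storage artefact, and even the 6 may be inflated. Pull block dates and fixation records before treatment records. Collect F1R2 counts, run LearnReadOrientationModel, and refilter with --ob-priors. Check whether the excess is low-fraction, orientation-biased C>T that rises with block age, then recalculate using a common allele-fraction threshold and each sample's callable territory in place of 34 Mb. Since the libraries aren't made yet, add UDG-based repair. If a difference survives, start with platinum or alkylator exposure and radiotherapy given before resection.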